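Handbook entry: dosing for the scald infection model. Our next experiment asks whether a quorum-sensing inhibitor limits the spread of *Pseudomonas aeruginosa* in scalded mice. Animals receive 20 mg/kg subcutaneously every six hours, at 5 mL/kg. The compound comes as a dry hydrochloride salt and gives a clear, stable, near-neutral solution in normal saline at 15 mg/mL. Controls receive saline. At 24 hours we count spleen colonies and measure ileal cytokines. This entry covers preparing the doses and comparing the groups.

Use the ordinary saline-controlled design. Extra vehicle work is needed when a poorly soluble compound is carried in something like DMSO/PEG400, which can suppress bacteria and inflammation by itself and leave little disease for the drug to treat. This salt dissolves in saline, so that concern does not apply.

1. Prepare the compound at 4 mg/mL. This is 20 mg/kg divided by 5 mL/kg, and it lies well below the concentration known to dissolve.
2. Add the powder directly to saline, because no solvent stock is needed.
3. Check the pH, sterile-filter and confirm the concentration, so that animals receive the intended dose.
4. Randomize the mice and inject both groups with the same volume on the same schedule. Fluid and handling can affect a burned animal, so they must match.
5. Compare log colony counts and cytokines between groups, with confidence intervals, and report the differences as the drug's effect.

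Do not add a cyclodextrin screen, a vehicle pilot or a second control group. The saline group already is the vehicle control.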